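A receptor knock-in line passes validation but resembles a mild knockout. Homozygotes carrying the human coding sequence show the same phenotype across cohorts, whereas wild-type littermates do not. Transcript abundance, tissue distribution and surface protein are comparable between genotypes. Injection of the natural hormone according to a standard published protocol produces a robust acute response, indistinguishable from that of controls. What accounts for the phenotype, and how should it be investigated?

Most likely, the animal's own hormone activates the human receptor less potently than it does the native one. Published challenge doses are usually chosen to give a maximal response, so they can conceal a substantial loss of sensitivity. At the much lower endogenous concentrations, the receptor is understimulated and the line behaves as a hypomorph. Check which species' hormone was injected, too, because the human version, if its sequence differs, could bypass the mismatch altogether.

The quickest test is to run full concentration-response curves for both species' hormones on both receptors, using half-log steps in primary cells or at matched, low expression. A mismatch predicts that the host hormone's curve shifts rightward at the human receptor, with a similar maximum, while a differing human hormone may remain potent. Confirm this in littermates with vehicle and host hormone at roughly 1, 3, 10, 30 and 100 percent of the published dose, starting with six to eight animals per group. The series must reach the smallest dose that reliably works in wild types, since a few times more can hide the defect, so go lower if 1 percent is still maximal. Test the genotype-by-dose interaction, looking for a deficit at low doses that disappears at higher ones. Measure endogenous hormone as well, since a raised level supports resistance if the system is under feedback control.

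If both hormones are weak in knock-in cells, the human receptor may be inherently less sensitive, or may couple less efficiently to host signaling or accessory proteins, which receptor reserve can also mask. Normal binding with a reduced early signaling response would point to coupling. If the receptor is tagged, compare an untagged version too. If both curves are normal, examine basal activity, desensitization and any second natural ligand, none of which an acute injection tests. After that, check for lost splice isoforms, a retained selection cassette or linked donor-strain variants, and remove the cassette or backcross as appropriate.

To establish causation, try to rescue the phenotype with low-dose human hormone (or another agonist that remains potent), delivered in a physiological pattern, alongside an equimolar host hormone group. If the human hormone rescues better, the lasting fix is to humanize the ligand too. The existing line can still be useful for testing drugs against the human receptor, provided you use vehicle-treated knock-ins as the baseline and allow for their reduced endogenous signaling.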